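A laser drawn across a nucleus leaves a stripe of damaged DNA. The tagged splicing factor SNRPA1 gathers there when highly expressed, but hardly at all at low levels, unless transcription or splicing is blocked. Splicing probably claims most of a small supply.

Codons can be claimed too. In cell-free translation, a synthetic transfer RNA can lose its assigned codon to a natural one, even one that pairs imperfectly, probably because natural modifications strengthen the intruder. In both systems, a good fit does not secure a partner that something else is using.

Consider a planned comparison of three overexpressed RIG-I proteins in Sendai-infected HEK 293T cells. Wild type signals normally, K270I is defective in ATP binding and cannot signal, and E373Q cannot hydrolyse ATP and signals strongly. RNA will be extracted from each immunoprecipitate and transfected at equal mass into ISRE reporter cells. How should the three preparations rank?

One variant lacks a release step, and works amid a large excess of alternative partners. A finite pool that cannot recycle tends to end up committed to whatever is commonest. Host duplexes, particularly in 28S rRNA, probably detain E373Q much as splicing detains SNRPA1, while viral RNA loses out like the synthetic transfer RNA. Ranking by signalling would wrongly put this mutant first, because it responds to host RNA that the reporter's wild-type sensor ignores.

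The actual ranking is a particular fact about RIG-I. Wild type and K270I recover similarly stimulatory RNA, whereas E373Q's is near background, well below the one-third suggested by its threefold yield. To measure a gap this wide, start at 250 ng per well of a 24-well plate, with irrelevant-protein and RNA-binding-mutant controls and a wild-type dilution series. Quantify viral RNA in inputs and pulldowns to distinguish poor capture from suppressed infection, and express any background-level E373Q result as an upper limit.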